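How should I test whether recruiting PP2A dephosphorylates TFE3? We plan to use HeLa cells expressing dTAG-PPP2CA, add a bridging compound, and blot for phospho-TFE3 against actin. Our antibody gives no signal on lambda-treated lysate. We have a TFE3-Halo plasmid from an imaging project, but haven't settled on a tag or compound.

Best answer: Antibody specificity is the usual worry, but your lambda control shows that the signal needs phosphate.

Think instead about attaching a compound to the very protein you measure. A recruiter can lower its target's abundance, and less protein gives less phospho-signal even if the enzyme does nothing. With your handy Halo construct and only actin for reference, you could score missing TFE3 as dephosphorylated TFE3.

For TFE3 this is only a suspicion. With its relative TFEB, however, chloroalkane Halo-dTAG bridges deplete the fusion without detectably dephosphorylating it, for unknown reasons, while the same phosphatase works through the non-covalent bromoTAG-dTAG bridge BDPIC.

I would therefore start with bromoTAG and BDPIC, titrating around 100 nM for two hours. Validate whichever pair you choose in cells with matched levels of active PPP2CA, inactive H118Q or dTAG alone. Blot total TFE3 too, and accept only a fall in phospho-to-total ratio that needs both compound and active enzyme.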